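To test how NMDA receptors affect gut hormone release, physiologists bathe cultured intestinal glands in magnesium-free buffer, which unblocks the receptors. The glands can then come off the dish, probably because their adhesion proteins need magnesium. Any lost during washing reduce the hormone signal.

Surface chemists deposit ionic liquids on thin carbon films to measure wetting. Large doses can displace the film, so the droplets end up on the support beneath. In both cases, a layer that was secure at the start gives way in a new liquid, and the measurement describes whatever remains.

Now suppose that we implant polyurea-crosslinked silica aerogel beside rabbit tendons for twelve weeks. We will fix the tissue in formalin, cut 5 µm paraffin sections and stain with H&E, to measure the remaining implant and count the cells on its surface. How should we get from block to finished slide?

Our attached layer is the aerogel slice, and our new liquids are the staining baths. If it lifts, we will overestimate resorption and may undercount cells.

In rat tissue, this aerogel survives cutting but readily detaches early in staining from poly-L-lysine, silane and Superfrost slides. Suspect the same in rabbit. We cannot skip the baths, so we must improve the grip. Use egg albumin-coated glass, which retains it through H&E and coverslipping, though the evidence is limited. Inspect a trial section before dewaxing and after coverslipping, and stain the batch only if the implant stays.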